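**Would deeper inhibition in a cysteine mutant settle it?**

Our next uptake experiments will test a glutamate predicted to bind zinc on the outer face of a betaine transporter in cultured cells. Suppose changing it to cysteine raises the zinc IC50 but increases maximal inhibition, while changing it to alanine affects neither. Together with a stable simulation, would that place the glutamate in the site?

**Accepted answer**

A substitution can reshape a zinc curve without the original side chain being a ligand. In cells expressing the human dopamine transporter, cysteine lowers potency severalfold and deepens maximal inhibition at an alanine-tolerant position that probably lies outside the site. Lysine there lowers potency too. The introduced thiol possibly makes a contact of its own. Assume your carrier could do the same, and don't count simulation stability as confirmation.

Findings vary between labs, so check your residue in any experimental structure containing the zinc. Expect about 2–2.5 Å from oxygen to metal for a real contact, which would stand despite the silent alanine. If it is much farther away, turn to the ion's nearer neighbours.

Make sure the mutants reach the surface and transport, and compare their high-affinity components with wild type, separately from background inhibition. If alanine is still silent, leave the glutamate out of your ligand list for now. Try alanine at the other candidates first, and pursue those that weaken or abolish the high-affinity component.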